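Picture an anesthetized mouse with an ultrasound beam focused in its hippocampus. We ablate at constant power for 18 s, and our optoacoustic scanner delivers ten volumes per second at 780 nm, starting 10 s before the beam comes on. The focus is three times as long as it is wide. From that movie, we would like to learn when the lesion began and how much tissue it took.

Many of you would look for a steepening rise, or circle the brightest patch at the end. Either could miss the core. Remember that signal is proportional to the Grüneisen parameter times absorption times fluence. Heat raises the first factor, but coagulated brain scatters more, probably cutting the third. So the center rises, turns over and falls while you are still heating it. Its neighbors may finish higher. That interrupted rise is what you must look for.

Begin by converting every voxel to (S − B)/B, where S is its signal and B its baseline median. Throw out voxels that fall immediately, as these are probably limited-view artifacts. Be sure to keep those that climb first.

Next, define r = √(x² + y² + (z/h)²) from the focus, with z along the beam. Here h, the axial-to-lateral width ratio, is 3. Average the traces in shells of r, starting at 0.25–0.5 mm thickness. The moment the innermost trace turns down is your probable onset.

Now fit each shell with A(1 − exp(−t/τ)), using only those 18 s, since cooling would make healthy tissue fall too. Call a shell lesioned if it rose above noise, its rise was interrupted, and R² is below 0.95. If breathing disturbs the traces, flag a minimum slope below −5% per second instead. Both cutoffs are starting values.

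The boundary lies within the outermost lesioned shell. Evaluate V = (4/3)πhr³ at that shell's two radii and report the range, remembering that it can run a shell too small. Nearby vessels can distort the shape, and light limits you to depths of 1–2 cm.

Finally, the slope rule has little evidence behind it, onset times lack independent verification, and other labs' results are mixed. This may not hold on your bench, so check that unsonicated regions stay flat and calibrate both cutoffs against histology.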